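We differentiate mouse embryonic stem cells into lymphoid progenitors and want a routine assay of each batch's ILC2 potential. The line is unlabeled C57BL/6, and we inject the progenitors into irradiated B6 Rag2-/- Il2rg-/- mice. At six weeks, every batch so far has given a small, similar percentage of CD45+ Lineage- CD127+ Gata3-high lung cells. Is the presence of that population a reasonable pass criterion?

**Best answer:** No, because a batch that never engrafted might pass. The recipients' lungs can hold immature cells of their own with that phenotype, and both your line and your mice are CD45.2. Steady percentages could simply reflect steady background. The evidence comes from descriptive staining of unirradiated lungs, and some labs find no such cells, so test your colony. Don't count on irradiation clearing them.

Give each run two control groups with the same irradiation, one receiving no cells and one receiving wild-type marrow. Stain everything together. Gate Lineage- CD127+ Gata3-high RORγt- cells, and then require both ST2 and CD25. This is the change that matters most, because the leftover host cells lack these maturity markers.

Accept the run only if that last gate is nearly empty in uninjected mice and clearly filled in marrow recipients. Pass a batch when its counts per lung, as well as its percentages, clearly exceed background, and confirm engraftment separately, for instance through B or T cells.

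Score batches giving only ST2- CD25- cells as unresolved. A constitutive reporter in your line, or CD45.1 recipients, would reveal whose cells they are.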